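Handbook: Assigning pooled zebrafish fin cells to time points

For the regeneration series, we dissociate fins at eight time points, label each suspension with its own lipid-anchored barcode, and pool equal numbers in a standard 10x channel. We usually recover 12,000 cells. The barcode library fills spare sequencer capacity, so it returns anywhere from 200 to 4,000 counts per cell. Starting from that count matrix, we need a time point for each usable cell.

1. **Record median tag counts per cell.** About 100 usually suffices. Request more only for very sparse or noisy libraries, after checking the doublet rate.

2. **Assign cells with deMULTIplex2 or CellBouncer's demux_tags.** This choice matters most, because both hold up across depths. HTODemux and GMM-Demux refit their thresholds to each run, yet past an optimal depth they can increasingly label singlets as doublets. Our deepest runs could therefore lose the most good cells.

3. **Calculate the expected doublet fraction from cell recovery.** Sequencing cannot change what entered a droplet. The total rate D is about 0.8% per 1,000 recovered cells. Tags reveal only mixed-sample pairs, giving D × (1 − Σp²), where p is each sample's share. For our pool, that is 9.6% × 7/8 = 8.4%.

4. **Run a depth series.** Subsample tag reads to 0.1%, 1%, 10% and 50%, three times each. Run two callers on identical barcodes at each level and at full depth. Doublets climbing beyond expectation indicate overcalling, even if negatives fall. Evidence for this effect is narrow and supplies no universal optimum, so we measure it ourselves.

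5. **Use genotypes when the samples are genetically distinguishable.** Score precision and recall against the consensus of several genotype demultiplexers. Newly called doublets with only one genotype are probably good cells.

6. **Change callers before changing staining or loading.** Inflated calls may be purely computational. If a project must retain HTODemux or GMM-Demux, thin the counts or tighten the threshold, then revalidate.

7. **Check for too few doublets and excess unassigned cells.** A replacement can fail in other ways. Both hashSolo and hashedDrops with confident.min=0.5 can accept real doublets as singlets, while default hashedDrops can leave most good cells unassigned in noisy data.

8. **Repeat the series after resequencing.** Stable calls at one depth do not guarantee stable calls at a greater one.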